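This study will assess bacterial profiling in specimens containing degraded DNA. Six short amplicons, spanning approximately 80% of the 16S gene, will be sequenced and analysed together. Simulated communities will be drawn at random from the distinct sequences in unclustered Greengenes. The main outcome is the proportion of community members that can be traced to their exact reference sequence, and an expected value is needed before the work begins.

The reference is unclustered, so many entries have neighbours differing only outside the amplicons. Despite high coverage, we will provisionally expect about 40% to be unique, against about 20% for V4. Because this guide comes from one panel, we will count our own rate. We will predict primer-trimmed reads for the entire database and group entries matching across all regions, treating amplification failure as a distinct state. The fraction that amplify and have no group partner will set our expectation. Indistinguishable entries will be reported as groups.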